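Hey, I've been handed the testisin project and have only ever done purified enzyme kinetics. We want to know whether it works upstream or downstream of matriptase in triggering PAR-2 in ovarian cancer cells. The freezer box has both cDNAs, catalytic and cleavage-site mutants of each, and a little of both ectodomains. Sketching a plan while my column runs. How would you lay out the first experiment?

I'd ask whether each protease still works without the other. Both can cleave PAR-2, so they may act in parallel.

1. Check endogenous expression, and knock out or silence whichever is present.
2. Transfect N-terminally luciferase-tagged PAR-2 with vector, each wildtype alone, both together, each wildtype with its catalytically dead partner, and both dead. Keep total DNA equal, and HAI-1 constant to support matriptase trafficking.
3. After 24 to 48 hours, measure one hour's tag release in serum-free medium, in triplicate, with 10 nM trypsin as a positive control.
4. Check surface expression, your equivalent of enzyme concentration, and zymogen conversion on reducing blots.

If testisin needs active matriptase but not the reverse, testisin is probably upstream, and vice versa. Follow up by coexpressing the downstream protease's cleavage-site mutant with its full-length partner, and save the ectodomains for testing direct cleavage. Noncleavable matriptase can signal with membrane-anchored prostasin yet look dead with soluble prostasin, and testisin may or may not behave similarly.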